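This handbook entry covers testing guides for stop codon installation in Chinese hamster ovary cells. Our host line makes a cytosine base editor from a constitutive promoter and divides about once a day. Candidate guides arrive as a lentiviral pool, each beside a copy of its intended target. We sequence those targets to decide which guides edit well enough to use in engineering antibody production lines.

1. Start two or more independent infections at about 800 cells per construct, so that reproducibility can be judged.
2. Schedule the main collections for days 10, 14 and 17. Waiting three weeks or longer can reduce measured editing and replicate agreement, possibly because cells with little editor activity grow faster. Bigger cultures cannot prevent this.
3. Also collect on days 3, 6, 21 and 27. The suggested timing rests on one human line and needs confirming in ours.
4. Using guides with at least 100 reads in every compared sample, plot mean C-to-T editing at positions 4–8. Choose consecutive days near the peak where replicates and neighboring days correlate well. Keep late samples only if both editing and agreement hold.
5. Within each infection, divide summed edited counts by summed total counts over those days, per guide and position. This reduces sampling noise but creates no extra replicates.
6. Check correlation and mean squared differences before merging infections, since correlated values can still differ.
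7. Divide by each guide's correctly paired fraction, measured early, because recombination lowers apparent editing.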